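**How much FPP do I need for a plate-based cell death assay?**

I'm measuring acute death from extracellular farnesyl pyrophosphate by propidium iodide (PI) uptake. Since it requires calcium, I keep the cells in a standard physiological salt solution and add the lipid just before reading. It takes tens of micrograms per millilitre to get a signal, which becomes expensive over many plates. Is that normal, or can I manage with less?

That is normal for your setup, but you can probably use several times less by adding calcium last. FPP can precipitate when it enters a calcium-containing solution, however carefully you keep calcium out of the stock.

Rinse your cells twice in calcium-free PBS, then plate 100,000 per well in 80 µL of 0.9% NaCl with about 2.5 µg/mL PI. Measure the baseline and add 20 µL of 5× FPP in saline. **Give every well 10 minutes without calcium, then mix in 2 µL of 100 mM CaCl₂.** This supplies about 2 mM and starts the killing. Read twice a minute for an hour, normalizing to baseline.

For P815 cells, expect responses to begin around 10 µg/mL, although they can take most of the hour at that level. Other cells need their own titration, in small steps. Include wells with each reagent alone.

The benefit may partly reflect other differences between the buffers, which you can check by trying both orders in saline. If your question is potency in tissue, keep calcium present throughout.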